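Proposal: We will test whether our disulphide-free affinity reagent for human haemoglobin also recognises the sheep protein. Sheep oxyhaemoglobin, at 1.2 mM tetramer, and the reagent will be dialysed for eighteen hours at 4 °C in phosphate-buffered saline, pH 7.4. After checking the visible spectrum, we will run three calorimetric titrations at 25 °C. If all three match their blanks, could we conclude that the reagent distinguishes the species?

Review: The argument rests on finding nothing in a reactive sample after a long hold. Whatever decays during that hold will look as though it was never present. In drug metabolism, a fragile metabolite can go missing during prolonged plasma preparation, probably by breaking down, even though nearly all the radioactive label is recovered.

Here the thing at risk is the binding surface. Oxyhaemoglobin produces superoxide and peroxide, and a normal spectrum vouches only for the haem. Damage to side chains would pass for species selectivity, and all three replicates would share it.

Millimolar oxyhaemoglobin dialysed overnight without reductant can give a false negative even in the cold, probably through oxidation. Whether this extends to your sheep pairing is unknown, so please test it. Dialyse fresh sheep haemoglobin, human haemoglobin and reagent with fresh 1 mM β-mercaptoethanol, and subtract haemoglobin-into-dialysate blanks. The human control should bind. Also titrate 600–800 μM reagent promptly into 20–40 μM freshly gel-filtered sheep haemoglobin. Claim selectivity only if both sheep titrations remain flat and a pull-down agrees.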